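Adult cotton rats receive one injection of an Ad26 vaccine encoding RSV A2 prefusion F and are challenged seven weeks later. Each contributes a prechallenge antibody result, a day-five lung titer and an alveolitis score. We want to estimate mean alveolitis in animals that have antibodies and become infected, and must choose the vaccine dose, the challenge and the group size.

A low average after A2 challenge would describe protected animals and miss the question. Among N animals, expect N × s × b informative ones, where s is the seroconversion probability and b is breakthrough probability among seroconverters. With A2, b stays near zero even at tenfold inoculum, while background alveolitis tends to rise. With 10⁵ pfu of RSV B Wash 18537, b becomes substantial, but only under marginal vaccination. Underdosing further shrinks s. Therefore pair that strain with 2×10⁵ to 6×10⁵ particles, pilot your lot for s near 0.75, and set N above target/(s × b).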